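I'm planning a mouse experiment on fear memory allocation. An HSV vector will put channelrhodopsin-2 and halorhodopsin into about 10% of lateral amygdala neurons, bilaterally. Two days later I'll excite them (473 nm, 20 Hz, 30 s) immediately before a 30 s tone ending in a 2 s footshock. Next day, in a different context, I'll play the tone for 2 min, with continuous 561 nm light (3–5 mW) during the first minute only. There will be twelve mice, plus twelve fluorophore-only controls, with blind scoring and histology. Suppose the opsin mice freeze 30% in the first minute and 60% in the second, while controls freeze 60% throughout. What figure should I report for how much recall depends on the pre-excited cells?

Your controls deal with heating, visual distraction and extinction during the tone, since they receive the same light and stay at 60%. They leave open whether silencing any 10% of lateral amygdala neurons would do the same. For that to explain your result, losing a random tenth would have to halve freezing. That is unlikely, because a random set would include only about a tenth of the memory-bearing cells, whereas excitation just before training biases recruitment towards the infected ones. An opsin group without pre-excitation would test that specificity directly.

Rebound firing when the light goes off could inflate second-minute freezing, but it should be brief, and your 60% matches the controls. Comparing the groups in the first minute gives the same answer without relying on that period.

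Report that silencing the pre-excited cells reduced freezing by 30 percentage points, a 50% relative reduction, with a confidence interval for the group-by-light interaction and pre-tone freezing alongside. Describe this as the effect of silencing rather than the fraction of the memory stored there, since inhibition may be incomplete and freezing is not a linear measure of recall.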